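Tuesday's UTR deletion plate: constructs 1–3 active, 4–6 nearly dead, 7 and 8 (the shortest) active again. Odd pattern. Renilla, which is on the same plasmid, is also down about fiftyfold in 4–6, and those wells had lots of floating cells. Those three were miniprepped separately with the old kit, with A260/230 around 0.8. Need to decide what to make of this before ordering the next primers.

Constructs 4–6 are most likely dead because of bad DNA preps, so I'll treat them as untested and hold the primer order. A fiftyfold Renilla drop plus floating cells points to toxicity and failed transfection, and it tracks exactly with the old kit. An A260/230 of 0.8 suggests guanidine or other carryover, and there could also be endotoxin, which that ratio doesn't measure. Firefly/Renilla ratios from those wells aren't usable.

I'll re-prep 4–6 with the good kit, alongside construct 1 as a batch control, aiming for A260/230 around 2 and checking concentration and supercoiling on a gel. Then I'll repeat all eight in triplicate with shuffled well positions. Adding the old prep of 4, alone and mixed with good construct 1 at the same total DNA, will show whether it poisons the wells.

If Renilla and the cells recover but firefly stays low, the dip is real, perhaps from losing a positive element and then a repressive one, or from a partly trimmed, dispensable structure that disrupts the element until it is fully removed. I'd then check the 3/4 and 6/7 boundaries against the predicted fold before targeting them with primers. If both reporters stay low, I'll get whole-plasmid sequencing and try endotoxin-free preps.

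Meanwhile, 7 and 8 suggest that the shortest fragment is enough, provided it differs from the no-UTR control. If that holds, the next primers for narrowing the element go inside construct 8, whether or not 4–6 recover.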